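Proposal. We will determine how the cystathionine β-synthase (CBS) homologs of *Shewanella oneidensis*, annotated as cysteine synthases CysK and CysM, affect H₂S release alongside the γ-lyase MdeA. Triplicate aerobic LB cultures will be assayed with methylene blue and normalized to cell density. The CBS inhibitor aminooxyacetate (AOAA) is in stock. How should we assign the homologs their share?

Review. Unequal growth is the obvious concern, but your normalization allows for it. What troubles me is assigning a share of a net quantity. If a blocker disables a process that restrains the signal, subtraction gives too small a share, or a negative one. In neuronal dendrites, blocking N-type calcium channels increases calcium entry, because they normally activate potassium channels that shorten the voltage spike.

Your restraining process is cysteine synthesis, which consumes sulfide and uses pyridoxal phosphate, the cofactor AOAA attacks. With MdeA still producing, subtraction would give the homologs a meaningless negative share of production.

Propose to test them as consumers. In this organism, 50 μM AOAA and cysK deletion each raise H₂S despite the rich medium, most likely because both remove the same sink. Assay wild type, a cysK deletion and its complemented strain, each with and without 50 μM AOAA. Complementation reverses the deletion's increase. The drug should add little in the mutant if CysK is its target, which so far is only inferred.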